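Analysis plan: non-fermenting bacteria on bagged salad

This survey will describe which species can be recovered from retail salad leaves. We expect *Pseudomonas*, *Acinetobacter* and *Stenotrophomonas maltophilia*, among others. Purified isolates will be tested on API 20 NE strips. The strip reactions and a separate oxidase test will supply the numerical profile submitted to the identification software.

Whether *S. maltophilia* reads oxidase positive can depend on the product, and this reading alters the profile and potentially the name. Standard controls cannot reveal that dependence. We will therefore test two brands on those controls plus ten independently confirmed *S. maltophilia*, favouring the brand that reads the species negative while detecting positive controls. Suspect survey positives will be tested with both brands. Shared positives will stand. Otherwise, the better-verified brand will determine the entry, and we will recalculate with unchanged strip reactions. Because supporting evidence is sparse, we will report how often the brands disagree.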